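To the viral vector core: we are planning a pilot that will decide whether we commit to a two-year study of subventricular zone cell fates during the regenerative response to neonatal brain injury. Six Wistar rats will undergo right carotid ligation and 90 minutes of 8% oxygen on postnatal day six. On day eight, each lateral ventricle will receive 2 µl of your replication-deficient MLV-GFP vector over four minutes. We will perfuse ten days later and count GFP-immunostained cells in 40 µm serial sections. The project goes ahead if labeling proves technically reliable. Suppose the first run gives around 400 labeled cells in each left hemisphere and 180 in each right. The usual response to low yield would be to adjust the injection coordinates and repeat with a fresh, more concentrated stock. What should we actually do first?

I would start with the stock, and both hemispheres received the same one. Low titre should reduce both counts, so it does not readily explain a right side at 45% of the left. Counting noise is also too small, at roughly 20 and 13 cells against a gap of 220. Occasional missed injections could produce that average, but it would take about three complete misses in six, all on the right, and you describe a deficit in each animal.

A systematic delivery problem remains possible. Swelling could displace the right ventricle, or a consistently second injection could reflux more. If labeling scales with dose, you would need to lose over half the effective exposure, which I cannot exclude in an injured neonatal brain.

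However, the right is also the ligated side, and MLV labels only cells that divide within the hours that it remains infectious. Your count then reflects ten more days of division, death and migration. A 2.2-fold gap requires just over one lost doubling, or about half as many dividing progenitors at injection. Either is within reach of this injury. Regenerative proliferation might push the other way, but it need not have overtaken cell loss by 48 hours. The low count could therefore be part of the biology you want to study. More virus might raise both counts without explaining the gap, and moving the coordinates could spoil a sound injection.

Your left hemispheres show that the vector works, but they cannot test right-sided delivery, and they were hypoxic too. So first inject a few sham-operated, normoxic pups with the same stock, coordinates, operator and injection order. While they mature, examine your existing sections for needle tracks, ventricular distortion and subventricular damage, since shams cannot reveal targeting errors caused by injury. Symmetric sham labeling with well-placed tracks in the injured pups would support going ahead, whereas asymmetric shams or misplaced tracks would justify changing the injection. I am confident that titre is the wrong first fix, and moderately confident that the gap reflects injury.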